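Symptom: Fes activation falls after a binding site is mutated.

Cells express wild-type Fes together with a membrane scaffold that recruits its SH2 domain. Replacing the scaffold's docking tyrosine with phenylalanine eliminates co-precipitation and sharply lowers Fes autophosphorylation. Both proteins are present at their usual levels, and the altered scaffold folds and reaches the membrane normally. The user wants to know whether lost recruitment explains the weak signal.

Likely cause: Lost recruitment is the right reading. Extra structural checks are needed when a mutation lies in the kinase's own SH2 pocket, because it may also disturb the surface that activates the catalytic domain. Here the substitution is in the scaffold and Fes is wild type, so that concern does not apply.

Action: Normalise phosphorylated Fes to total Fes, compare the two scaffolds across replicates, and include cells without added scaffold as a baseline. Report that the docking site promotes Fes activation. No NMR comparison is needed.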